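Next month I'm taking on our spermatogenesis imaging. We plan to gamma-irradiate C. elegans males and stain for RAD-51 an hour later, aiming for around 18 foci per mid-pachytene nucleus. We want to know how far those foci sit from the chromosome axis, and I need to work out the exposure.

Dividing 18 by the standard 2.3 breaks per Gy could leave me well short. In wild-type hermaphrodites, an hour after 10 to 30 Gy, mid-pachytene foci rise by only about 0.7 per Gy. That figure varies by lab and is unproven for males, so I need my own.

I'll begin with males given 0, 10 and 30 Gy, fix at one hour, stain them in one batch, and score about six gonads per dose. I'll then use the exposure at which my measured curve reaches 18 foci.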